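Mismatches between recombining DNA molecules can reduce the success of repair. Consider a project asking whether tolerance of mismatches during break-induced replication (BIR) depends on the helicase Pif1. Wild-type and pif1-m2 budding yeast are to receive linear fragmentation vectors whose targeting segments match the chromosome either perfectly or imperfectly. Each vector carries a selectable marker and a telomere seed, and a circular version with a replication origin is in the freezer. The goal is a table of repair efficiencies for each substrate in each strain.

The usual approach is to divide by colonies from the circular version of the vector, but that circle can fail to transform pif1-m2 cells. It needs no repair, yet it retains the telomere seed. Pif1 acts on telomeric DNA, and the repeats may hinder plasmid establishment or maintenance when nuclear Pif1 is scarce. Zero control colonies make every efficiency for that strain undefined. A reduced count inflates them all and can conceal a defect.

Use the following procedure instead.

1. Choose a CEN/ARS plasmid with the same marker and no telomeric sequence. It will be the control for every substrate and both strains.
2. Run a pilot to choose dilutions, because this plasmid may give more colonies than the old circle even in wild type.
3. Divide each competent preparation into portions. Give one portion 100 ng of the control and each other portion 100 ng of one linear substrate.
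4. If you also include the seed-bearing circle, plate its entire pif1-m2 transformation undiluted. Do not expect this to make it a usable denominator.
5. Inspect the raw counts. Failure of both circles points to competence or selection. Failure of only the seed-bearing circle, only in the mutant, points to a plasmid incompatibility and says nothing about BIR.
6. Calculate efficiency as (linear colonies / fraction plated) / (seed-free colonies / fraction plated).
7. Compare the strains over at least three independent experiments, measuring wild type afresh. A control that transforms better lowers every ratio, so values obtained with different controls cannot share a table as though they were equivalent.

Evidence for the failure is confined to one vector in the S288C background, and the role of the seed is inferred. Pilot both circles with your own constructs. To establish the cause, test the same backbone with its seed removed.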